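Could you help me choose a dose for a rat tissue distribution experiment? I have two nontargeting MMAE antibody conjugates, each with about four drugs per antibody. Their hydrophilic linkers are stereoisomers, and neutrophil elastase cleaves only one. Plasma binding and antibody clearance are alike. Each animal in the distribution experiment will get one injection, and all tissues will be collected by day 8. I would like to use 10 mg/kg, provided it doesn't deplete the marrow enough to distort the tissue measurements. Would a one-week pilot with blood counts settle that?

A hasty pilot with only a terminal blood sample could miss a brief reticulocyte dip and pass a dose that disturbs the marrow midweek. Include an earlier sample, and your one-week design will do the job.

With a pair like yours, a short study gives false reassurance when the question is whether cleavage harms the marrow over repeated treatment. That injury seems to accumulate, and looking for it takes four weekly doses with counts on days 22 to 29. Your animals receive one injection and are finished by day 8, so there is no repeated treatment over which it could build. Acute tolerability is what you need to measure.

1. Randomize rats to vehicle or either conjugate, using the strain, sex and age planned for the distribution work. Five per group is reasonable.
2. Check the loading and aggregation of the lots you will use, because either can alter nonspecific uptake.
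3. Take baseline counts, then give 10 mg/kg intravenously on day 1. Record weight and clinical signs daily.
4. Measure absolute reticulocytes and neutrophils on days 5 and 8. Keep blood volumes small and equal across groups, since bleeding itself stimulates reticulocyte production.
5. Collect sternum and femur on day 8, and have myeloid and erythroid cellularity graded blind.
6. Compare each conjugate with vehicle, using limits for acceptable change that you set beforehand. If both pass, use 10 mg/kg. If either fails, lower the dose for both and check again, so that the distribution data remain comparable.

Early marrow injury appears largely to follow hydrophobicity, so your two hydrophilic conjugates may well look alike and cause little suppression. If they do, accept that result, record the dose as tolerated for one injection through day 8, and start the distribution experiment.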